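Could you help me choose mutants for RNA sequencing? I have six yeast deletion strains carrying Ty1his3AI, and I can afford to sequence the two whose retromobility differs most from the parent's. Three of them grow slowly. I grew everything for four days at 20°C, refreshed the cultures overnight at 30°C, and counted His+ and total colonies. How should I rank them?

Remeasure before ranking. His+ frequency falls during regrowth, and early stationary cultures can give apparent rates roughly sixfold below exponential ones, depending on background. A slow mutant could therefore top your list simply because it was still growing.

Start independent cultures at 5,000 cells/mL at 20°C. Harvest each strain near 10⁷ cells/mL, after confirming that this is mid-exponential, so all complete about eleven doublings. Plate immediately on histidine-free and rich media, skipping the overnight refresh. Rank by fold change in His+ frequency against the parent, and confirm your two choices at a second exponential density.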